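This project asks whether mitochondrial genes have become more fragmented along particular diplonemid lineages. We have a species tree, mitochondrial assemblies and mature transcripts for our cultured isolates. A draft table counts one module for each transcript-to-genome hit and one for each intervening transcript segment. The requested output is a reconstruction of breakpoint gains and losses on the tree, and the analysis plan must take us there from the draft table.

We will first correct the counts, because densely edited module ends can escape alignment and make heavier editing look like greater fragmentation. At every gap, we will extend both neighbours into their genomic flanks without indels, permitting only genomic A to cDNA G and genomic C to cDNA T differences. Convincing extensions will enlarge existing modules, while very short fits will remain uncertain. Residual T runs will be considered as appended uridines. Other stretches will stay unassigned until located. Each isolate will be tested separately, since editing varies between lineages. Only supported breakpoints will enter the reconstruction.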